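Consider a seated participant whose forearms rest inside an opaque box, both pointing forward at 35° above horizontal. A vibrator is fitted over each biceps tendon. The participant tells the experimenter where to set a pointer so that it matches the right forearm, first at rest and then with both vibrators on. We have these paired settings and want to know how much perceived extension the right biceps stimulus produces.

Vibration excites muscle spindles, making the biceps seem longer and the forearm lower. Define the illusion as I = baseline angle − vibrated angle.

Let R and L be the extra spindle signals from the two arms. The obvious reading assumes I = aR. Suppose, however, that the brain also uses their difference, with a weight b that depends on posture:

I = aR + b(R − L).

Right-only vibration gives (a + b)R, so adding left vibration causes a reduction D = bL. With parallel forearms, expect D to be 2–3°, about a fifth of the illusion. With the left turned outward, it largely disappears. The existing settings therefore understate the right-only response, and the design follows from the equation.

1. To vary b and L separately, cross two left-arm postures, parallel and 90° outward at equal elevation, with left vibration on or off. Vibrate the right in every trial, randomising at least three repeats per combination.

2. To make R and L reproducible, contract both arms' flexors at the test angle for three seconds at 30–50% effort. Obtain a baseline, then another setting after 30 seconds of continuing vibration at 70–80 Hz and about 1 mm.

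3. Because the illusion outlasts stimulation, confirm baseline recovery before proceeding.

4. Calculate D = I(one arm) − I(both arms) for each person and posture. Test D(parallel) − D(outward), the repeated-measures interaction, with a sample sized for 2° from its pilot variability.

5. Since D could shrink through either b or L, measure the left arm's own illusion in both postures. Similar values suggest that L is intact.

6. Removing L should restore extension. After a judgement with both parallel arms vibrated, stop or maintain left vibration for 30 seconds. Comparing the subsequent judgements cancels drift and should show about 3° more extension after stopping.

The mechanism is inferred, and the sizes are tentative. Measure them afresh for visible or moving arms, other muscles, or brief vibration.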